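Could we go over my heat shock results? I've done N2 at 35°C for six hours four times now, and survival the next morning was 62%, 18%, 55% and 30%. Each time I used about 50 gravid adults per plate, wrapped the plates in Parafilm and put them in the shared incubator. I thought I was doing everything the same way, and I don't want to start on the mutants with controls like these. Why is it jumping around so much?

Most likely your worms are getting a different heat dose each time. Six hours at 35°C is on the steep part of the killing curve, where half a degree or a slow warm-up matters a lot, so this scatter is common even with careful handling.

- The shared incubator is the first suspect, because door openings, shelf position and stacking all change plate temperature. Use one unstacked layer in the same spot, pour equal agar volumes, and reserve the incubator.
- Age comes next, since "gravid" covers several days and heat tolerance falls sharply as laying begins. Pick L4s and test exactly 24 h later.
- Growth history matters too, as warmth or starvation can harden worms. Keep them fed and uncontaminated at 20°C for three generations.

To find out which it is, tape a logging probe into a dummy agar plate and run three plates of staged N2 on each of two days. Differences between plates beyond about 15 to 20 points suggest position, while differences between days despite matching temperature traces suggest the worms. Always score by touch after the same recovery, say 24 h.

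If the incubator wanders, submerge well-sealed plates in a circulating water bath. It heats faster, so try 3, 4, 5 and 6 h to find 50% survival. Then start the mutants, with N2 alongside in every run.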